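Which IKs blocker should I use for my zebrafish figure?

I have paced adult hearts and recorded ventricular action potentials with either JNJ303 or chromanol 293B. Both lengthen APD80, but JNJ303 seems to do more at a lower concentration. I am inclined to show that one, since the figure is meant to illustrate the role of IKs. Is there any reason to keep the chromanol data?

Keep them, because chromanol is the one that blocks the zebrafish channel well. JNJ303 is over a thousand times weaker on zebrafish Kv7.1/KCNE1 than on the human version, with an IC50 above 100 µM. Its effect at 10 µM is probably off-target, and a bigger prolongation cannot tell you which current changed.

Build the figure around two comparisons instead.

In one panel, plot each heart's change in APD80 − APD25, in milliseconds, beside time-matched controls. This estimates phase 3, where IKs helps repolarize the cell. Expect 100 µM chromanol to add a few tens of milliseconds and JNJ303 to add little or nothing, since its delay comes early.

In the other, show each drug's percentage prolongation with and without IKr block. Give 10 µM E4031 for half an hour, take the stable value as your new baseline, and leave it in when adding the test drug. With that reserve gone, chromanol's effect should roughly double, while JNJ303's should hardly move.

The evidence behind these expectations is thin, so let your own panels decide whether the legend says IKs.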